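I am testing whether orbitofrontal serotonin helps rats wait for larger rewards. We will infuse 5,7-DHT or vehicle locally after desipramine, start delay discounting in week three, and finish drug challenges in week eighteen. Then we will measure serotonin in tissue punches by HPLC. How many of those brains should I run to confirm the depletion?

Expect those week-eighteen punches to read near sham, however many you run. Orbitofrontal serotonin can be about 80% depleted at three weeks yet recover completely by about three months, whereas medial prefrontal serotonin recovers only partly.

Add identically infused rats with their own shams, and collect them when discounting begins. Power verification on them, using 16 × (SD/difference)² + 1 per group for 80% power at two-sided alpha 0.05, plus spares. The recovery timing rests on limited evidence, so add another collection during the drug challenges if those require continued depletion.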